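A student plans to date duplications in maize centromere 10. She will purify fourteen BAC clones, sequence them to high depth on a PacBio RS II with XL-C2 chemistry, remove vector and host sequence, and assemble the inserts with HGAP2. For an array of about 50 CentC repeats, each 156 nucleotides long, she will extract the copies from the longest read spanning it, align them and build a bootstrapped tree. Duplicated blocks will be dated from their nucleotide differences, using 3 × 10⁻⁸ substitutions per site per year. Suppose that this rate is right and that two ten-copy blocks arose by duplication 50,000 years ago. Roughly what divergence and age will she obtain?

Both blocks accumulate substitutions after the duplication, so their true divergence is 2 × (3 × 10⁻⁸) × 50,000 = 0.003, or 0.3%. Across ten repeats, or 1,560 nucleotides, that is about five differences.

Could sequencing errors swamp so small a signal? At high depth, the largely random PacBio errors mostly disappear from a correctly assembled consensus. However, she is taking her copies from a single read, which gains nothing from that depth. The array is about 7.8 kb long, too long for this chemistry to give the many passes needed for an accurate single-molecule consensus. Her copies will therefore carry the raw error rate of roughly 15%.

Most of these errors are insertions and deletions, but ignoring gaps still leaves roughly 1–2% miscalled or misaligned bases in each block. The blocks acquire their errors independently, so they will differ at roughly 2–4% of aligned sites, around ten times the real signal. Noise will also weaken the tree and may obscure which copies are duplicates. Bootstrapping cannot correct that.

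She should extract the repeats from the polished consensus, using the spanning reads to check copy number, order and support for each difference. That could recover about 0.3% and 50,000 years, with wide uncertainty from so few substitutions.

As planned, she will obtain roughly 2–4% divergence and an age of roughly 300,000–700,000 years, about ten times too old, or millions of years if she counts indels too.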